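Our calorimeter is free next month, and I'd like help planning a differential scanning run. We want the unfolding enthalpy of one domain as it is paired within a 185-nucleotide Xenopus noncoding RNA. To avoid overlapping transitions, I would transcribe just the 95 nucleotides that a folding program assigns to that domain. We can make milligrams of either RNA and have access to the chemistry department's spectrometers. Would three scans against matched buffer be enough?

Check the fragment's pairing first, because a wrongly folded RNA can melt very reproducibly. In magnesium-free mouse AS-Uchl1 inverted SINE B2 RNA, cutting 30 nucleotides from both ends disrupts native core pairing, yet further 3′ trimming restores it. Should your RNA share that sensitivity, you could measure the enthalpy of the wrong structure.

Record imino proton NMR spectra, which report base pairs, for fragment and parent in your calorimetry buffer. Match their concentrations and use one temperature below the melting range. Look for all the domain's peaks and no new ones. Assign losses by imino NOESY, which connects neighbouring pairs, to separate deleted pairs from disrupted ones.

If the spectra disagree, test for dimers on a native gel and try annealing. If the difference remains, try moving each end separately, inward and outward, in ten-nucleotide steps. Continue beyond failures, and use finer steps between constructs that differ.

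Confirm your choice by overlaying its NOESY on the parent's, then run your three scans on that construct.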